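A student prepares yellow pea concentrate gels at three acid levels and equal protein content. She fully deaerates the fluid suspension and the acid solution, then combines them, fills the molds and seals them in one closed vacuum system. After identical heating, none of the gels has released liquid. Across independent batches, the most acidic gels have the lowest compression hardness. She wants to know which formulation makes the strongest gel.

**How should she decide?** She should compare mean hardness by ordinary analysis of variance, using batches as replicates, and rank the formulations that differ.

**When would that ranking misrepresent the material?** It can mislead when acid weakly gels a suspension containing air. Bubbles then survive brief centrifugation and merge on heating, leaving voids that soften the sample.

**Does that apply to her gels?** No. The air was removed while everything was fluid, and the closed vacuum system admitted no more. She can read lower hardness as a mechanically weaker gel.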